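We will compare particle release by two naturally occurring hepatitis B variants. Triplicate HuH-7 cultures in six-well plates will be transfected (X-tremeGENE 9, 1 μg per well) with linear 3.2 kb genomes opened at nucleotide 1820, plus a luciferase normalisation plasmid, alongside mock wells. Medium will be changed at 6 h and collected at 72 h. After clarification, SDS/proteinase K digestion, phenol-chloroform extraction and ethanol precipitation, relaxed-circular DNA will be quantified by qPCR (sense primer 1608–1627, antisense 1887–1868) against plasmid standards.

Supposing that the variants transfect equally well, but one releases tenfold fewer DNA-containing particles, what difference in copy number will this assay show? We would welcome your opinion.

The main worry is leftover input DNA, so it helps to follow one of those molecules. It arrives among roughly 3 × 10^11 copies per well, and may stick to cells or plastic, survive the medium change and drift back into the supernatant. With no nuclease step, it will be extracted alongside particle DNA, which such molecules could easily outnumber.

In the PCR, however, it is broken between your primers. Opening at 1820 puts the two sites at opposite ends of the molecule, facing outwards. Each primer extends to an end and stops, without copying the other's binding site, so there is no exponential amplification. The few bases shared by ordinary cohesive ends are too short to join those products efficiently at annealing temperature.

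A genome that reaches the nucleus can instead be circularised and transcribed. Its RNA is packaged and reverse transcribed, and the new plus strand starts near 1600, crosses the minus-strand discontinuity and usually continues well beyond 1887. Protected by its capsid until you digest it, this strand provides a continuous template for the 280 bp product.

Some input rejoined inside cells could escape when they die, and that would amplify. A background equal to a tenth of the stronger variant's signal would reduce tenfold to 5.5-fold. But this DNA must be joined, released and survive in the medium, so in healthy cultures it should be minor beside three days of particle export. Mock wells cannot reveal it, although DNase treatment of an aliquot before extraction would.

I would expect about a tenfold difference in copy number, or roughly 3.3 cycles, provided both samples fall within the standard curve. Your primer placement deals with the bulk of the carryover. Describe the result as DNA-containing particles, since HuH-7 cells release naked capsids as well as enveloped virions and this extraction recovers both.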